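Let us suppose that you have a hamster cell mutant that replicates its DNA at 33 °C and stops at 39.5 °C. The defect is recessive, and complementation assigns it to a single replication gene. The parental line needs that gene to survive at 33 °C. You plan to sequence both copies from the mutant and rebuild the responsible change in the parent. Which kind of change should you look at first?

Before you answer, ask whether these cells could be living without the gene. Sometimes a temperature-sensitive line is doing exactly that. Mouse FM3A cells with no DIAPH3 divide normally in a cool incubator and become multinucleated in a hot one. That is why, in an open search, we hold on to stop codons and frameshifts.

But what does that situation require? The cells must be able to grow without the protein at the lower temperature. Our parent cannot survive without this one at 33 °C. A true null would never have formed a colony, so the mutant must retain some function.

The familiar answer is therefore the right one. Compare the two copies with the parental sequence, and look first for a new missense change, followed by other changes that could leave a working protein, such as a small in-frame deletion. If one copy is destroyed, concentrate on the other. Take your best partly functional allele, recreate the mutant's genotype in the parent at 33 °C, and measure DNA synthesis at both temperatures.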